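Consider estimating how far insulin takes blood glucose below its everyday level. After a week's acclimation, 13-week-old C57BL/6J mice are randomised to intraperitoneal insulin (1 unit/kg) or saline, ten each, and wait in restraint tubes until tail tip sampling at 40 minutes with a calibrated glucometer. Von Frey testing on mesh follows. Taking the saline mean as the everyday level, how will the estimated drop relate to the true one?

The mice spend 40 minutes in restraint tubes before their glucose is read. Restraint is a strong stressor, and sympathetic activity releases liver glucose within minutes, with corticosterone helping to sustain the rise. A quick injection alone causes a smaller, passing increase, but here the stress continues right up to sampling. A week of acclimation to the facility does not accustom mice to tubes.

Both groups are restrained, so might the effect cancel? That makes saline a fair control for what insulin does in restrained mice, but it does not make the saline mean an everyday value. Insulin also suppresses liver glucose output, so the stress rise is likely to be smaller in the treated animals.

As a rough illustration, suppose everyday glucose is 150 mg/dl, restrained controls reach 210, and insulin-treated mice read 90. The estimated drop is 120 mg/dl, although the treated mice are only 60 below their everyday level. The error can therefore rival the effect itself, and neither calibration nor more animals will remove it. Von Frey testing comes afterwards and cannot affect these readings.

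The estimate will overstate the true drop, probably substantially. To correct this, take a quick baseline reading from each undisturbed mouse, return it to its home cage after injection, and sample at 40 minutes with minimal handling.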